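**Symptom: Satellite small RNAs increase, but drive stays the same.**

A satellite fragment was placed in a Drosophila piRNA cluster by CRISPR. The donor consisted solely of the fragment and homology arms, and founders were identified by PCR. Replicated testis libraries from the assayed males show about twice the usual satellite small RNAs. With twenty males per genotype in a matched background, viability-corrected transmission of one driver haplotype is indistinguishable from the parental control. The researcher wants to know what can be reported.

**Assessment:** An unchanged phenotype is suspect when a selection marker's strong promoter remains in the cluster, because it may render the extra RNAs inactive. That calls for excision and retesting. This donor introduced only satellite sequence, so there is no marker to remove and the ordinary interpretation holds.

**Action:** Report that roughly doubling these small RNAs from this insertion did not detectably change drive by this haplotype. Give the transmission difference with its confidence interval, treating males as replicates. Leave higher doses and other haplotypes as open questions.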